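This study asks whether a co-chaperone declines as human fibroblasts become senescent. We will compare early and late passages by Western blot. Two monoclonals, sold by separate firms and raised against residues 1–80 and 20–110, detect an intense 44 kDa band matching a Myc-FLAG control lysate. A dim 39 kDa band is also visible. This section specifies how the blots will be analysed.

Both bands remain eligible until tested. Because the immunogens overlap, the monoclonals may agree on a plentiful bystander protein. The control lysate cannot exclude this, as its tags may raise its apparent size by more than they weigh.

The main criterion will be loss after CRISPR disruption. We will confirm the disruption ourselves and compare equally loaded edited and unedited fibroblasts, at a passage with ample target mRNA. Replicate membranes will receive each monoclonal and a new antibody against the far C-terminus.

Expected mobility will come from an untagged construct, run next to tagged and vector-only transfections and detected with the co-chaperone antibodies. We will apply no assumed tag offset, since support for any general value is weak.

Only a band that is lost on editing, detected at both termini and aligned with the untagged product will enter the senescence comparison. The dim band faces the same requirements as the intense one. A persistent band will be annotated as likely off-target, and inconclusive controls will leave both reported by size alone.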